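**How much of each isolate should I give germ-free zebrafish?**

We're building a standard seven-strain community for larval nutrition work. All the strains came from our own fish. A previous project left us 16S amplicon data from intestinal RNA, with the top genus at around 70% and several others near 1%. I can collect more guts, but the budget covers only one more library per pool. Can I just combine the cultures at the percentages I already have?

**Best answer:** Spend that library on DNA. Your 70% genus may simply have more ribosomes per cell, and your 1% genera may be far commoner than they look. DNA might even put another genus on top. Having the right seven strains won't necessarily rescue bad ratios: in insects, a supportive set can become worse for survival than no bacteria when mixed according to RNA.

Bead-beat replicate gut pools and sequence 16S from the DNA. For each strain, calculate share = mean abundance ÷ summed mean abundance of the seven. Add members if rescaling takes the biggest share well outside the range you observed. Grow each strain alone, resuspend them at matching viable counts in nutrient-free buffer, and combine by share. Let plate counts from the normal feeding environment guide the dose.

This may not carry over to fish, as reports are mixed and DNA has its own biases. Check survival and growth in replicate flasks against both germ-free and naturally colonized larvae, and culture the survivors' guts. If the fish do badly, start by cutting back the top strain.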